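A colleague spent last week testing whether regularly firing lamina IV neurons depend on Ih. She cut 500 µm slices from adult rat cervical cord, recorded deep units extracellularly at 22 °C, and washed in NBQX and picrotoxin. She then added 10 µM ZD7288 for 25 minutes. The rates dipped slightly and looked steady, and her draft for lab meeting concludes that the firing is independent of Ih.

She should rerun the experiment with ZD7288 present for 90 minutes and score only minutes 85–90, alongside vehicle controls of the same duration. Her slices are thick and cool enough that nearly full block may take 70–90 minutes. The steady rates could simply reflect neurons firing on residual Ih, so they do not establish independence.

Ninety minutes is a starting value with slim backing. Ideally, she would track the current itself in voltage clamp, keeping depth, temperature and flow unchanged, and time her measurement for when 1 − I(t)/I(baseline) reaches a plateau close to one.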